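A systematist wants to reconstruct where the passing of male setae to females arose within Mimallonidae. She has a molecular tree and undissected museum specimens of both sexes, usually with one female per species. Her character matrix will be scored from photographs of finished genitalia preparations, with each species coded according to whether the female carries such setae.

Setae apparently enter pouches beside the papillae anales during mating. Extension can expel most, and cleaning removes more. Therefore, setae finally seen = setae initially held − setae lost in preparation. False absences could then misplace origins on the tree.

It follows that she must inspect and photograph the retracted terminalia before brushing or flushing. She should then extend slowly, save the contents, compare them with the male's deciduous setae and photograph again. How often loss occurs is unknown, so each image pair needs checking. Even initially empty pouches cannot establish that a species lacks transfer.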